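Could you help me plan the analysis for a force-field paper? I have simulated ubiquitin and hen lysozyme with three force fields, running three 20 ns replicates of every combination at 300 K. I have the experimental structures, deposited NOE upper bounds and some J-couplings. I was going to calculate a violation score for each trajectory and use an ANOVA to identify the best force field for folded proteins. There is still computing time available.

An NOE bound describes an average over many molecules, so individual runs need not satisfy it, and scoring them singly can exaggerate errors.

1. Pool the three replicates for each restraint: R = [(r₁^−p + r₂^−p + r₃^−p)/3]^(−1/p), using the same exponent within runs. Your windows span only a few tumbling times, so try both p = 3 and p = 6.

2. Apply pseudoatom corrections once, total max(0, R − bound), and divide by the full restraint count.

3. Investigate residues that dominate the violations, since one misassignment can change the order. Make justified fixes everywhere and publish the uncorrected scores too.

4. Spend your remaining time on more ligand-free monomers, ideally dozens. Two proteins barely sample variation that can outweigh the force-field effect.

5. Evaluate J-couplings, hydrogen bonds, surface areas, radius of gyration, secondary structure and size-normalized RMSD as well.

6. For each metric, fit a mixed-effects model with force field fixed and protein random, nesting replicates for unpooled metrics. Compare maximum-likelihood fits with and without force field by likelihood ratio, then test pairs with false discovery rate control.

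7. Refit without each protein and replicate. Report effect sizes and disagreements between metrics, as there may be no overall winner.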